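A biochemist naturally trusts a buffer in which the wild-type protein behaves well. Yet ordinary salt levels that suit natural bacterial light-harvesting proteins can abolish an engineered version's weak assembly without calcium. Nobody knows why. Calcium then appears indispensable, although it only improves the yield.

A microscopist may similarly trust iodixanol, which makes cell-laden gels clearer by matching refractive indices. Mixed into collagen before warming, it inhibits fibril formation, and the gel never sets. In each case, something supplied generously for one job has a second effect large enough to erase the expected result.

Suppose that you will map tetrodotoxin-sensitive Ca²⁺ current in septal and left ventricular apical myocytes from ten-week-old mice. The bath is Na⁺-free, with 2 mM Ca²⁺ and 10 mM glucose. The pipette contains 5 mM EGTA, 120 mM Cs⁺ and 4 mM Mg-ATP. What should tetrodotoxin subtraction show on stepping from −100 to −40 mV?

This plan also surrounds a delicate measurement with an ingredient plentiful enough for its lesser properties to matter.

| System | Ingredient | Intended job | What goes missing |
|---|---|---|---|
| Light-harvesting proteins | Salt | Setting ionic strength | Weak assembly |
| Collagen | Iodixanol | Optical matching | Gelling |
| Myocytes | Cs⁺ | Blocking K⁺ channels | Small inward current |

The mechanisms differ. Cs⁺ travels outward through Na⁺ channels while Ca²⁺ travels inward, and tetrodotoxin blocks both. Expect a reduced inward current in septum and only outward current at the apex. Like the wild-type control, the septum seems to vouch for the solutions, inviting the false conclusion that the apex has no Ca²⁺ current.

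Iodixanol might simply be added later, but Cs⁺ interferes during the measurement itself and must be replaced. Use 150 mM impermeant N-methyl-D-glucamine, keeping the EGTA and Mg-ATP, and titrate to pH 7.3 with HCl. Exclude Cs⁺, K⁺ and Na⁺ from pipette and bath, and subtract records in at least 10 µM tetrodotoxin. Now expect inward current in both regions, smaller at the apex.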